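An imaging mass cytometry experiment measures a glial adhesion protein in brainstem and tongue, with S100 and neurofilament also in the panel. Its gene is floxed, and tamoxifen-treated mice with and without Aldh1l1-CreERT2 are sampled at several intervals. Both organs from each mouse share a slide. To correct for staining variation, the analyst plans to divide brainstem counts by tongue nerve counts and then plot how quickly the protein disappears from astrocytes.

That ratio would probably understate the loss in brainstem, because its denominator is expected to shrink as well. Aldh1l1 occurs in tongue Schwann cells, and the driver can lower a floxed protein in tongue nerves, whichever instrument reads the antibody.

Set normal nerve signal to one, with a share f coming from Schwann cells. Suppose a fraction r of them loses both alleles. After time t, protein with half-life h has decayed to 2^(−t/h) of its starting level in those cells. Adding the untouched and decaying portions gives approximately

N = (1 − f × r) + f × r × 2^(−t/h).

If brainstem retains a fraction B, the proposed ratio reports B/N relative to controls. Equal losses in both organs would look like no deletion at all.

Instead, compare each organ with the same organ from Cre-negative littermates stained in the same batch. Segment nerve glia by S100, subtract background, and average within mice. Measure N directly, since evidence from one protein cannot fix its value, and check driver activity with a Cre reporter in SOX10-positive cells.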